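A treatment that alters the making of a signal will seem to alter whatever that signal reports. For example, recycling of the endoplasmic reticulum is often scored by cleavage of a fluorescent tag in the cell's digestive vacuole. The chemical DTT triggers recycling but probably also hinders cleavage, so a strong inducer can look weak. Replication only makes the biased figure more precise.

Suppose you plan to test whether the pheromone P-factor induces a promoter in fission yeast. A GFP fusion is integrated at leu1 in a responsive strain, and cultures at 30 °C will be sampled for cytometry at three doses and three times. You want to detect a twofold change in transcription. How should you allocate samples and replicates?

Like DTT, pheromone acts on the cells that generate the readout. The vulnerable step here is the buildup of GFP per cell, and the likely error is an overestimate. In sensitized budding yeast, including far1Δ strains, pheromone increases reporter per cell some three- to fourfold irrespective of promoter. The increase is dose-dependent and needs Ste12, so it resembles true induction. In fission yeast this is only a suspicion, but even half that effect could supply your twofold result. Budget for controls before adding replicates.

1. Put GFP under two constitutive promoters at leu1. Include both, and a reporter-free strain, at every dose and time in each replicate.
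2. Record side scatter, with gates that retain elongated cells.
3. Subtract treatment-matched autofluorescence, divide by linear side scatter, and calculate treated over untreated.
4. Check that the controls come out near one. Otherwise, scatter is an inadequate correction.
5. Cross-check by dividing your raw fold change by the controls' raw fold change, carrying both uncertainties. Confirm any remaining induction with mRNA.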